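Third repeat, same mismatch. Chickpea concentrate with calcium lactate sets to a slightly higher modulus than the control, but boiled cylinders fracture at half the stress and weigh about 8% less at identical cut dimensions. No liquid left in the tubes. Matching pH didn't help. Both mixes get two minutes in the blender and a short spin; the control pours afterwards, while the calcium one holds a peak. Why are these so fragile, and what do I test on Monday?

My best bet is trapped air. A paste that holds a peak has enough yield stress to keep its bubbles through a short spin, while the pourable control clears. Being 8% lighter at the same size suggests about 8% extra voids. These expand and merge on boiling and start cracks, so they generally hurt fracture stress much more than modulus. The protein network itself may be no weaker.

On Monday, weigh a level cup of each raw paste after spinning, and photograph slices of both cooked gels, checking with a hand lens. A lighter calcium paste and more round holes would confirm air.

Then make both mixes with and without thorough degassing. For the degassed pair, blend without calcium, spin while still pourable, gently remix anything that settled, and stir in dissolved calcium lactate slowly, giving the control equal water. Alternatively, cycle the finished paste under vacuum in a roomy container, or try 3,000 g for ten minutes and gently remix, though stiff paste may still hold air. None of these is guaranteed, so check that the holes actually decrease. Compress at least six cylinders per treatment and weigh each first.

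If density and strength recover together, you have your answer. If the raw densities match but the cooked ones don't, suspect bubbles forming during boiling and cook at 90 °C instead. If density recovers but the gels stay weak, calcium is probably making a coarse, brittle network, so try half and a quarter of the dose, comparing fracture strain too.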